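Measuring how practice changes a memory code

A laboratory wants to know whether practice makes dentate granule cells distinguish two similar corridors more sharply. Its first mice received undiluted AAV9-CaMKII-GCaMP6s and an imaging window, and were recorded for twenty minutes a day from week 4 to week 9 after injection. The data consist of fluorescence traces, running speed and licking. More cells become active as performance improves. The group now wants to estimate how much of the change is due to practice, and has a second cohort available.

That estimate depends on whether the indicator has changed the circuit. Strong viral expression of GCaMP6s or jGCaMP8s in granule cells can cause generalized seizures, typically 6–8 weeks after injection and possibly by weeks 2–4 with an implant. Comparing early with late sessions therefore mixes learning with any rise in excitability. Seizures often subside, so a healthy final examination settles nothing.

1. Screen the existing population fluorescence for very large events that build slowly, rise rapidly, hold a long plateau and decline. Finding none does not clear a mouse, because short sessions miss seizures.
2. Switch the second cohort to GCaMP6f. This is the most important step. It misses more small events but rarely causes seizures when delivered comparably. Merely changing the promoter is not dependable protection.
3. Pilot a dilution series, with the implant, for the full nine weeks, and choose the lowest dose giving usable signals. This is essential if a slow indicator must stay. Diluting GCaMP6s about fiftyfold can greatly reduce seizures, but signal quality at that dose needs checking.
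4. Record EEG, EMG and video for 24–48 hours weekly in pilot mice and GFP controls. Compute 19–23 Hz power in 5-second windows stepped by 2 seconds, flag excursions more than 2–3 standard deviations above the mean, and confirm each by eye.
5. Include untrained mice with the same virus, dose and implant, imaged at the same times after injection. Estimate the effect of practice as the change in corridor discrimination by cells in trained mice minus the change in untrained mice.
6. Report affected animals and analyze them separately.

Treat the first cohort as provisional, since it cannot separate practice from expression time. The evidence for this hazard is limited, its effect on learning is untested, and GCaMP6f is not proven harmless, so the pilot recordings are needed with either indicator.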